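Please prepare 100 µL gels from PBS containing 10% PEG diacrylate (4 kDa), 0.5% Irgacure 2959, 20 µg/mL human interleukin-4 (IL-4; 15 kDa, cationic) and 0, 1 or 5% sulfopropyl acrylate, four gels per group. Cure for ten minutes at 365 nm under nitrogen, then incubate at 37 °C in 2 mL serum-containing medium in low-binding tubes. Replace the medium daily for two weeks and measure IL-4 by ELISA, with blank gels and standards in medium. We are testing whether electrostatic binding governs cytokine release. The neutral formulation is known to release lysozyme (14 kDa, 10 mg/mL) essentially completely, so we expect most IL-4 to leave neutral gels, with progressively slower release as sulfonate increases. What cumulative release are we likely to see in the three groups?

Each gel holds 2 µg of IL-4, so even 1% release into 2 mL gives 10 ng/mL. Detection is easy, and serum and low-binding tubes should limit adsorption. Sulfonate is roughly 45 or 220 mM against 1.3 µM IL-4, so binding sites won't saturate, although salt will weaken the attraction. Lysozyme's escape suggests that the mesh passes a protein this size, and daily changes of twenty gel volumes provide a good sink.

But lysozyme was loaded at about 700 µM, some 500 times the IL-4 concentration. Could something consume a small amount of protein without showing up in that test? A loss of 20 µg/mL would be just 0.2% of the lysozyme and all of the IL-4.

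The cure could do that. The initiator is about 22 mM, and if a few percent cleaves in ten minutes, depending on the lamp, I get around a millimolar of radicals in total. That is one or two per lysozyme molecule, but nearly a thousand per IL-4. The 50 mM of PEG acrylate groups will take most of them initially, but those groups run down while initiation continues, and nitrogen removes oxygen as a competitor. IL-4 could be grafted to the network or altered enough to lose an ELISA epitope.

If PEG absorbs nearly all the radicals, both proteins might lose the same small fraction. However, concentrated lysozyme can share out whatever attack falls on protein, whereas IL-4 has no carrier, and serum arrives only after curing. I therefore can't transfer the lysozyme recovery. Blank gels and standards in medium won't reveal this loss, because neither contains IL-4 that has been through the cure. Sulfopropyl acrylate also changes the polymerisation, so differences in damage could masquerade as electrostatic retention.

I expect low, early plateaus in all three groups, with well under half the load detected even from neutral gels, and possibly only a few percent. Sulfonate may lower release further, but that ordering alone wouldn't establish binding.

Before the full series, I'll run neutral gels for a few days with and without 10 mg/mL lysozyme as a sacrificial carrier during curing. I'll start the charge comparison only with a formulation that releases most of its IL-4 in detectable form.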